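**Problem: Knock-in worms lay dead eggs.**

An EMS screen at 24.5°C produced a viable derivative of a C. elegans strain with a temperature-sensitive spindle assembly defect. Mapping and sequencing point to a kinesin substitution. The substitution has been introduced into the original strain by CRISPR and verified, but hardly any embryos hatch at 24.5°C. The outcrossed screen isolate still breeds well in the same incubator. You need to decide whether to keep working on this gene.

Repeat the assay at 24.5, 24 and 23.5°C before discarding the gene. The isolate may retain helper variants despite outcrossing, and a real suppressor deprived of them can leave embryos just short of survival. Half a degree of relief can make its effect visible.

1. Check the parent first, extending the half-degree steps until some embryos hatch. Then fix the range, since no offset is known to suit every mutant.
2. Revert the substitution in the isolate, and introduce it into wild type.
3. Run those strains, independent knock-ins, the parent and the isolate at every step. Measure temperature beside the plates, and standardize the stage and length of the shift.
4. Score hatched embryos over embryos laid per mother, compare within each temperature, and report all conditions.
5. If the substitution is harmful alone, judge rescue against the product of the two single-mutant viabilities.

Keep the gene if the knock-ins rescue under milder conditions, which shows partial suppression, or if reversion removes rescue, which shows necessity. Reject it only when both tests are negative.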